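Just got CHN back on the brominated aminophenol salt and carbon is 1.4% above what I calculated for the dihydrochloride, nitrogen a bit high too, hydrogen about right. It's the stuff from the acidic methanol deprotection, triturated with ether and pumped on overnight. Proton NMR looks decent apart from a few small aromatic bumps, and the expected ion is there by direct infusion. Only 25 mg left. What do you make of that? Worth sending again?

Most likely it holds less than two equivalents of HCl or has lost some bromine, so I wouldn't resend it yet. Carbon and nitrogen rising together means something containing neither is missing, and an aniline-type nitrogen is weakly basic enough to lose some HCl on the pump. For a salt of around 300 to 350 molecular weight and 40% carbon, your 1.4 points would be roughly a third of an equivalent.

Recalculate for 1, 1.5 and 1.75 HCl, and compare the found C/N ratio with theory, since neither HCl nor water changes it. If the ratio matches and one composition fits all three elements within 0.4, that's a good working explanation, though bromine loss can fit too, so it needs LC-MS and a chloride result to confirm it.

There are two other things to check:

- The aromatic bumps could be a real impurity. Methanolic HCl can replace bromine with hydrogen or chlorine on very electron-rich rings, particularly para to OH and ortho to the amine, probably through reversible debromination. Both raise carbon and nitrogen, though it would take over 10 mol% to explain the whole gap, and the aryl chloride's NMR can pass for your product's. Formaldehyde adducts are possible if this was a MOM removal, as are oxidation products if it has darkened. Direct infusion says little about purity, so integrate the bumps and run LC-MS with UV detection, looking 78 and 44 (3:1 pair) below the ⁷⁹Br ion, including under the main peak.
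- Trapped ether raises carbon, but it also raises hydrogen and lowers nitrogen, so it's at most a contributor. Look near 1.1 and 3.4 ppm in DMSO-d6.

The LC-MS needs well under a milligram. If it shows at least 95% purity, I'd use the material, with quantitative NMR on 2 to 3 mg to get the effective molecular weight. If it's lower, reprecipitate from minimal methanol with ethereal HCl, keeping the liquors, or use prep HPLC if the impurity persists. If bromine has been lost, skip the extra HCl and go straight to prep. Next time, try HBr on a small portion (4 equiv acetyl bromide added slowly in dry methanol, −60 °C, then room temperature overnight) and evaporate to the hydrobromide.

Resend only if you need combustion data for publication, and check first whether the journal accepts HRMS with HPLC purity. If you do, dry it to constant weight at room temperature, seal it under nitrogen and request ionic chloride too, as bromine can interfere with total halogen methods. Ask how much they need, since both tests could take half your stock.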